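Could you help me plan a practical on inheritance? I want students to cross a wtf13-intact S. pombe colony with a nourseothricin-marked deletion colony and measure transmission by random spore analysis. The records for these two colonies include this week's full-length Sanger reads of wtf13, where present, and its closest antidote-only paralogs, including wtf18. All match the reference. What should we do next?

You can go straight to the cross. The thing that can spoil this experiment is wtf18-2, a spontaneous allele in some L972-derived stocks that protects spores against wtf13 and brings transmission down to about half when both parents carry it. It is a concern when people rely on a pedigree to tell them the genotype. Your reads come from the two colonies you will actually use, and both have reference wtf18, which does not suppress wtf13. There is nothing to delete or sequence again.

Mix cells from those colonies on sporulation medium and wait for mature asci. Release the spores, eliminate the remaining vegetative cells by your usual treatment, and plate on nonselective rich medium. Have the students replica-plate a few hundred colonies onto nourseothricin. Because resistance marks the deletion, wtf13 transmission is the number of sensitive colonies divided by the total scored.

Expect nearly nine in ten to be sensitive. Have the class compare its pooled counts with a 1:1 ratio, and run the practical with these parents as they stand.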